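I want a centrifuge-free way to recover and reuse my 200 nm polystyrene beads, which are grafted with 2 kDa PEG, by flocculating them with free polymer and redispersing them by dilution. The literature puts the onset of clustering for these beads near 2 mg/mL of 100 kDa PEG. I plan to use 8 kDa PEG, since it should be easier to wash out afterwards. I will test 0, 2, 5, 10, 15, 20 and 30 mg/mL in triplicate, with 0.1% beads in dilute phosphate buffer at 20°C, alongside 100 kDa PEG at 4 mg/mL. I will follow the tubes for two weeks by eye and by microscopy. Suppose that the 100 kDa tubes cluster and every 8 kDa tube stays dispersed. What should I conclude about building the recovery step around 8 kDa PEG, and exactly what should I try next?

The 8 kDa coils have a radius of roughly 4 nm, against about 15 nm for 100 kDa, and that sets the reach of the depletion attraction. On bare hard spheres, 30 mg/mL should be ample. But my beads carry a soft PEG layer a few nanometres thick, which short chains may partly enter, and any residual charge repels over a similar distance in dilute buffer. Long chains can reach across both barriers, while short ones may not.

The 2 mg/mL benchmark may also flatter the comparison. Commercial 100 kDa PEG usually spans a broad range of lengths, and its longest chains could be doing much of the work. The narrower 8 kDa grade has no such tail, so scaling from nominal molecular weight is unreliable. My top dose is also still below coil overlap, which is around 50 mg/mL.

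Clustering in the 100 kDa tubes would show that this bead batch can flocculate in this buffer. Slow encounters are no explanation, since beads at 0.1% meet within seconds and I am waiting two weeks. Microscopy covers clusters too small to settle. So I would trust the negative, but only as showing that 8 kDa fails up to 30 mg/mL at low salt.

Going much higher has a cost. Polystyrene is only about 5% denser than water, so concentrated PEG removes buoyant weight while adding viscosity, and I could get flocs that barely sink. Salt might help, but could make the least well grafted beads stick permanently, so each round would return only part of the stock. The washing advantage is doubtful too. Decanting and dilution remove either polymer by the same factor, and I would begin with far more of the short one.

But have I yet tried a dose at which short chains ought to work? If the brush masks most of their reach, the remaining attraction needs much more osmotic pressure, and that pressure climbs steeply above overlap. My whole series may simply lie below onset. It would be premature to drop 8 kDa when one more rack of tubes could decide the matter.

I will make a 300 mg/mL stock and test 0, 40, 60, 80, 100, 125 and 150 mg/mL in triplicate, keeping 0.1% beads, 20°C and the 100 kDa control. Leaving the buffer unchanged avoids the salt risk, and the beads remain denser than the liquid throughout this range, so large flocs should still sink. The extra PEG may cost another wash or two, which I can accept.

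I will look for sediment and a clearing supernatant, then decant, dilute tenfold and check by microscopy that single beads return. I will build the recovery step around the lowest concentration that both settles and redisperses them.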